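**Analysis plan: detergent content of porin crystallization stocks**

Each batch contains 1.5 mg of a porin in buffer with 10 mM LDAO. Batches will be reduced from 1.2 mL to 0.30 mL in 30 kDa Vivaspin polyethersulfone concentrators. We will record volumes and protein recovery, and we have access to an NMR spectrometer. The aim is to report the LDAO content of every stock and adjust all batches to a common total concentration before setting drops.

**Retention factor.** We will describe retention with an empirical factor, cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration. We will not infer it from micelle mass and cutoff, which do not predict it. Even DDM, with micelles near 70 kDa, passes freely when dilute through 50 kDa polyethersulfone units while accumulating in 50 kDa cellulose ones.

Matching the feed concentration is the priority for LDAO. In our device, it hardly accumulates from a 0.5 mM feed but is mostly retained from a 10 mM feed. Our provisional cf will therefore be about three quarters. Any change of device or buffer will require a new value.

**Free detergent.** We will calculate final = initial × [1 + cf × (n − 1)]. Fourfold concentration predicts a little over 30 mM, or about 10 µmol per stock. Carrying forward the buffer value would understate this about threefold.

**Total detergent.** Protein-bound LDAO is retained regardless and will be added to the free amount. Binding is usually below 2 g per gram of protein, so at 229 g/mol we will allow up to about 13 µmol. Because this could exceed the free amount, totals will be reported as ranges until measured.

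**Validation.** The provisional factor has limited support and may differ between laboratories. We will spin protein-free buffer under identical conditions, assay feed, retentate and filtrate, and require the amounts to balance before adopting the measured cf. Quantification will use proton NMR against 1 mM DSS, with integrals compared per proton and corrected for dilution. We will also assay each stock, avoiding alkyl signals that overlap with protein, since abundant protein or fouling may raise retention.

**Adjustment.** Batches below the common target will receive a volume of LDAO solution equal to (target concentration × batch volume − amount present) / (LDAO solution concentration − target concentration).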